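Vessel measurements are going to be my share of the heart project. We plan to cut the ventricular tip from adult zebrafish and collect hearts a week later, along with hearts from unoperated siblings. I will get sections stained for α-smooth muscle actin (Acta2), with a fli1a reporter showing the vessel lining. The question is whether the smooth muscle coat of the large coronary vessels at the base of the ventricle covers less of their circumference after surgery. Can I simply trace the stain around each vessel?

These images arise because smooth muscle cells contain abundant Acta2, so the antibody draws an arc or ring wherever they wrap a vessel. The length of that arc tells me how much of the wall they cover.

I would be in trouble if I wanted the same stain to report fibroblast activation. After ventricular resection in adult zebrafish, fibroblasts respond without detectably inducing Acta2. That question needs counts of cells carrying a col1a2 fibroblast reporter, plus RNA measurements of the activation genes postnb and fn1a/b in fibroblasts and the heart's outer layer.

But everything I am scoring lies in a vessel wall, and my conclusion concerns vascular smooth muscle, which Acta2 marks well in zebrafish. Nothing depends on whether fibroblasts switch it on.

I will code the slides, keep the imaging settings constant and choose vessels cut in cross-section. For each vessel, I will divide the Acta2-covered length by the whole perimeter outlined by fli1a. Then I will average within each heart and compare the groups, with each fish as one replicate.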